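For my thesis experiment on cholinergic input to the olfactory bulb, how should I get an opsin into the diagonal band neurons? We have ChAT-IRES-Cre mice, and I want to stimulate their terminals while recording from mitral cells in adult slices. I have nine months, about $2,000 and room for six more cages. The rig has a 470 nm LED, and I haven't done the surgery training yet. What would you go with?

I'd cross your ChAT-IRES-Cre mice to Ai32, the Cre-dependent ChR2(H134R)-EYFP line. It needs no surgery, suits your LED and should give you adults in about four months. In the basal forebrain, it's usually about as specific for cholinergic neurons as virus injected into adults.

- Set up two or three pairs, ideally homozygous for their respective alleles so every pup is usable. Check cage charges against your budget.
- Confirm EYFP overlaps with ChAT staining in the first litter, since specificity can vary between labs and animals. Aim for at least 95% of labeled diagonal band cells being ChAT-positive. Inspect each later mouse too, and exclude the occasional one with obvious ectopic expression.
- Start with 5 ms pulses at 10 to 20 Hz, a minute between trains, and verify responses with atropine and mecamylamine. These terminals can also release GABA.

The cross targets all cholinergic cells, including any local bulb neurons. If you need strict diagonal band specificity or stronger expression, have a trained colleague inject about 300 nL of AAV-DIO-ChR2 there, then wait six weeks and run the same ChAT check.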